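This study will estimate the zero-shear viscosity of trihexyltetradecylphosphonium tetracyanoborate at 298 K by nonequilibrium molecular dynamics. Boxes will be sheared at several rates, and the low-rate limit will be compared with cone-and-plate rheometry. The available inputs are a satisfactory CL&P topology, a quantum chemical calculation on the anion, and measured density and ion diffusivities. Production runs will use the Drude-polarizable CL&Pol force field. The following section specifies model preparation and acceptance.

A hasty result could attribute to the liquid a flow resistance created by its anion charges. Carried into a polarizable model, CHELPG values can cause tetracyanoborate aggregation and an approximately four- to sevenfold loss of mobility, however satisfactory the parent model. Shearing uses those same faulty forces.

We will therefore derive atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized anion's wavefunction using Multiwfn. Symmetry-equivalent values will be averaged, with the net charge fixed at −1. Drudes will be introduced afterward, so that core and shell together carry each ADCH value.

Lennard-Jones well-depth scaling will cover cation–anion interactions exclusively, as verified in the coefficient table. Including like-ion interactions would be expected to expand the liquid and accelerate diffusion ten times or more.

Before shearing, an equilibrium run must reproduce measured density and diffusivities without excess short-range anion–anion structure relative to CL&P. Clustering will prompt a charges-only rerun, and low density a scaling audit. These checks are mandatory because the approach rests on sparse evidence, which concerns density and diffusion and does not guarantee viscosity.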